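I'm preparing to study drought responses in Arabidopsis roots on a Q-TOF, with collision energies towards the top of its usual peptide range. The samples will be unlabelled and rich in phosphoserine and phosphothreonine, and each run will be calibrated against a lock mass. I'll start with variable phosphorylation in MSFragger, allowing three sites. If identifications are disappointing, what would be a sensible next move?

Best answer: Many would suspect mass drift, but your lock mass should keep that in hand. The less obvious concern is that you are pairing energetic analysis with a model in which a weakly held group stays put. Wherever such a group mostly leaves, candidates that keep it have little to match. They probably do harm too, by giving random matches more opportunities and so tightening the cutoff.

Phosphate on serine or threonine is just as fragile in plant peptides as in human ones. If your collisions remove most of it, you will undercount phosphopeptides and might blame the root extraction. Your energy scale doesn't translate directly to Orbitrap NCE, though, so this is a suspicion to test.

In Orbitrap HCD around NCE 35, labile offsets alone give the most matches, even with multiply phosphorylated peptides. They beat hybrid searching by roughly 15% without labels, whereas at NCE 25 the two are about even. So include a search with no variable phosphate at all.

On representative runs, compare variable-to-offset splits of 3:0, 2:1, 1:2 and 0:3, always with three phosphates in total and 1% FDR. For 0:3, use labile offsets of 0, 79.96633, 159.93266 and 239.89899 on S, T and Y, with delta mass localization, a −18.01056 fragment remainder and neutral loss removal. If loss dominates, that split should lead. Check unique peptides, confidently localized sites and some newly matched spectra before applying the winner to everything.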